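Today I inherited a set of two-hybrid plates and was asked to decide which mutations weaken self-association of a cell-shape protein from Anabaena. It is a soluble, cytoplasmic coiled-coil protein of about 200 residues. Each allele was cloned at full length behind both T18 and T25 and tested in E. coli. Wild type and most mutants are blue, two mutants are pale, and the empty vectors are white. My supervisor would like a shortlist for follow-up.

Can I trust full-length fusions for this? They would worry me if I were studying the periplasmic contact of a single-pass membrane protein. Such fusions can remain bright despite a damaged interface, perhaps through membrane crowding or bridging by envelope partners. In that case I would cut off the anchor and test the domain in the cytoplasm, without a signal peptide.

This protein is already soluble and cytoplasmic. It has no anchor to concentrate it and no exposure to periplasmic partners. The complete protein is the right construct, and shortening it would only risk losing part of the interface.

I will read the plates in the ordinary way and shortlist the two pale mutants. I will repeat them from fresh transformants next to wild type and empty vectors, then immunoblot both fusions, because low protein levels would also reduce color. If the levels are normal, I will report reduced self-interaction in this assay. The blue mutants go down as having no detectable defect. Effects on cell shape will need a separate experiment.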